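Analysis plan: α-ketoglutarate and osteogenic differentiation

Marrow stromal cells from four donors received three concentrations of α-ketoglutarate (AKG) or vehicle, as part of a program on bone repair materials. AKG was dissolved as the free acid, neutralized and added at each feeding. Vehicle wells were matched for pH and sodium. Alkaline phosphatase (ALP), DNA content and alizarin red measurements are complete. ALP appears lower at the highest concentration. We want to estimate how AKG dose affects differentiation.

Differences from vehicle will be attributed to AKG treatment. That reading would be unsafe with AKG polyester particles, which release one diol per AKG and can promote or suppress differentiation depending on the diol. These cultures received dissolved AKG alone, so no diol control is needed.

We will divide ALP by DNA content, average replicate wells, and model each outcome with dose as a categorical factor and donor as a block. Each dose will be compared with vehicle using Dunnett-adjusted confidence intervals. Any high-dose decline will be reported as part of the dose response.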